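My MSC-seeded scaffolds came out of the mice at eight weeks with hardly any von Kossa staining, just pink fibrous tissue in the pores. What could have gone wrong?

Most likely the cells died early or lacked a strong enough bone-forming cue, and host fibrous tissue filled the pores. This is common under the skin, especially on plain polymer or collagen. First, though, check whether the samples were decalcified, because acid or EDTA removes the mineral that von Kossa detects. Run undecalcified bone alongside as a staining control, and micro-CT any intact explants.

If mineral really is absent, look for dense bone matrix on H&E or trichrome, then stain for donor cells, using Ku80 if they were human. Few donor cells suggests poor seeding, early death or rejection. Check a spare scaffold with live/dead staining on implantation day, keep constructs 2 to 3 mm thick, and use immunodeficient mice unless the cells are syngeneic.

Plenty of donor cells without bone points to a weak cue or a weak batch. I would repeat with marrow MSCs at passage 3 or below that mineralise in vitro, loading 1 to 2 million onto about 40 mg of HA/TCP granules alongside your scaffold. Bone on the ceramic alone implicates the scaffold, while failure on both implicates the cells.

Include a sponge with 2 to 5 µg of BMP-2 as a positive control, and harvest at eight and twelve weeks. If yours are hydrogels mineralised in culture and implanted without BMP-2, their mineral may have resorbed before eight weeks, so check by also scanning at implantation and at two to three weeks. If your scaffold still fails, add BMP-2 at implantation or try a calcium phosphate coating, though a coating alone may not induce bone.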